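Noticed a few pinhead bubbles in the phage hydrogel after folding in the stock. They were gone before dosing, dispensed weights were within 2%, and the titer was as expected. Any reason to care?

No, a few pinhead bubbles are normal after folding liquid into a gel. They would matter if they displaced enough gel to shortchange the dose, or came from foaming vigorous enough to inactivate phage. Yours cleared before dosing, and your weights and titer cover both concerns.

Use the batch and keep mixing the same way. If bubbles ever linger in a thicker batch, a minute or two at about 500 × g usually clears them.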